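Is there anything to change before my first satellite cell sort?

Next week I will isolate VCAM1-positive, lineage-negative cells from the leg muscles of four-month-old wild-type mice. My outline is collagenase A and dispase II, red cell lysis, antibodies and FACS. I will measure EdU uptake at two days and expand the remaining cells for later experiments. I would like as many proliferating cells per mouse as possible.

The main change is to add two drugs, SB202190 at 10 µM and SP600125 at 2.5 µM. They inhibit p38 and JNK, which become active in satellite cells during the first 40 minutes of dissociation. Skip them and you get lower yield, poorer survival and roughly half the dividing fraction at two days. Calling those doses 1×, proceed as follows.

1. Dissect into HBSS/BSA with 0.1× drugs.
2. Mince and digest at 37 °C with 2 mg/mL collagenase A, 3 mg/mL dispase II and 1× drugs.
3. After 20 minutes, settle the pieces and transfer 1 mL from the top into ice-cold HBSS/BSA with 1× drugs.
4. Replace it with 1 mL of fresh drug-containing digestion mix, continue for 20 minutes and combine.
5. Lyse, stain and sort at 1×, washing at 0.1×.

The timing and transfer are practical choices, with neither shown to raise yield alone. PAX7 protein will still drop early, so don't read that as failure. The compounds may owe some of their effect to other targets, so order these two specifically and use them together.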